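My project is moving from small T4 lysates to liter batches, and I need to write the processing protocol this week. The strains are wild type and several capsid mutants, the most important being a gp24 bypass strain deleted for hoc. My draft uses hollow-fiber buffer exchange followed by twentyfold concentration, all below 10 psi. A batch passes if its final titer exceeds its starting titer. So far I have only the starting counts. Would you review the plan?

Two things need changing: the route for your main strain and the pass criterion. T4 with neither gp24 nor Hoc can be inactivated during hollow-fiber processing even below 10 psi. Your criterion could miss this, since a titer that doubles during twentyfold concentration represents only 10% recovery.

1. Make size exclusion the standard route for the double mutant. Pass it through Sepharose 4B in the destination buffer under gravity or low pressure, and save the void-volume peak. Large batches will take multiple loads.
2. Specify the titer and total PFU the project requires. Columns dilute, but routine assays often tolerate that. If yours cannot, improve the starting lysate, or evaluate precipitation or mild centrifugal concentration on an aliquot, as either could also cause harm.
3. Require qualification before any mutant is pumped in bulk. Set most of the lysate aside and process a fraction in parallel with wild type. Match production pressure, flow and passes through the pump, because a brief run understates the exposure. Include a time-matched, unpumped control in the destination buffer.
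4. Record volumes and same-day replicate titers for the starting material, post-exchange material, concentrate and permeate. Report each stage as (titer × volume)/(starting titer × starting volume).
5. Diagnose low values. Look for escape into the permeate, phage that a rinse brings back, and decay in the control. Suspect mechanical damage when these leave a gap that wild type does not show.
6. Move to liters only when repeated runs meet the requirement from step 2. Hold bypass strains cool at roughly neutral pH, and count plaques again before use.

Support for this precaution is narrow, and another capsid substitution may contribute to the fragility. Reduced shear and added magnesium are untested remedies, so put either through the same qualification before adopting it.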